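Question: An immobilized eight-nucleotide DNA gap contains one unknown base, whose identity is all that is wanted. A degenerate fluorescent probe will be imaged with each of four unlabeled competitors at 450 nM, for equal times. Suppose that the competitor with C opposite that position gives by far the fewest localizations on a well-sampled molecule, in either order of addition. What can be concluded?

Model answer: A fall in total signal is ambiguous about mechanism, because a rival may prevent visits or shorten them, probably by displacement. Complementary oligos at 100–600 nM can shorten probe dwell without a toehold. Labs' findings differ, so any kinetic claim would require checking dwell and total binding against matched and mismatched competitors.

Here, however, only identity is sought. Blocking and shortening both lower the count, and the matched competitor suppresses it most. Dividing the loss between them cannot change the ranking, and the independence from order excludes progressive site loss.

The usual reading therefore stands without dwell analysis. The competitor carrying C is the match, so the base in the gap is called as G.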